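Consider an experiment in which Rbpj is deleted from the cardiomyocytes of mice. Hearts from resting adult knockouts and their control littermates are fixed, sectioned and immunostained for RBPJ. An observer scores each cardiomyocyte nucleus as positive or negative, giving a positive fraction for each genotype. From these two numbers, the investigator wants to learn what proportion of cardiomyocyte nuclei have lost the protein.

A nucleus scores positive when it contains RBPJ and the stain detects it. Let p be the fraction that normally contains the protein, d the chance of detecting it, and L the proportion that loses it. With negligible background and equal detection in both genotypes, the control positive fraction is C = pd, and the knockout fraction is K = pd(1 − L). Dividing gives L = 1 − K/C.

Everything depends on d being well above zero, and that depends chiefly on the antibody. With clone T6709, detection appears to require Notch activation, which is scarce in resting adult heart. Both C and K then approach zero. Counting negative nuclei suggests almost complete deletion whatever the truth, and the ratio becomes mostly noise. Amplification cannot be trusted to recover protein that the antibody scarcely recognizes.

The procedure follows from these requirements.

1. To make detection independent of signaling, choose a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4.
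2. To count the right nuclei, include mouse anti-α-actinin, wheat germ agglutinin and DAPI.
3. To expose the epitope, heat paraformaldehyde-fixed paraffin sections at pH 9. Try fixed cryosections with and without retrieval.
4. Block in 5% BSA and apply primaries overnight at 4°C. Begin anti-RBPJ at 1:300, moving toward 1:2,000 if amplifying.
5. Add fluorescent or peroxidase-conjugated secondaries for one hour at room temperature.
6. Select the condition that best separates the genotypes. Controls should have clear nuclear and faint cytoplasmic signal, and knockout non-myocytes should stay positive.
7. Measure C and K, and calculate L.

The premise about T6709 is qualitative, comes mainly from chromogenic staining of mouse heart, and has no established mechanism. Findings elsewhere are mixed. Test it by applying both clones to adjacent control sections, with injured heart to show that T6709 works, and pilot fluorescence on cryosections separately.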